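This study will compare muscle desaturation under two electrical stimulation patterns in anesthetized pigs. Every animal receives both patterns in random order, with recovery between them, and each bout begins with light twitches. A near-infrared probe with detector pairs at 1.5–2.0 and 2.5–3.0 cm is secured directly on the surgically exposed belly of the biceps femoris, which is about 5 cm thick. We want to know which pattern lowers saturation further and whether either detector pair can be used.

Agreement between detector pairs can mislead when light passes through subcutaneous fat, which can blunt both responses similarly. Recordings through intact skin therefore call for relating falls to adipose thickness and comparing total hemoglobin between pairs. Here the probe rests on the muscle itself, and the muscle is deep enough to contain the sampled volume. There is no overlying layer to measure or adjust for, so we will use the ordinary paired analysis.

1. We will inspect the raw signals and exclude periods with lost contact, stray light, detector saturation or blood pooled under the probe. Exclusions will be decided without knowledge of the stimulation pattern.

2. For each pair, we will sum the oxygenated and deoxygenated signals as HbT = HbO + HbR and calculate SmO2 = 100 × HbO/HbT. Both quantities include myoglobin.

3. We will define the fall as mean SmO2 over the last 30 seconds of light twitching minus the mean over the last 30 seconds of the test pattern. The same windows will apply to every bout.

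4. To compare detector pairs, we will plot the difference between their falls against their average and report the mean difference and its spread for each pattern. Close agreement will mean that either pair serves. The longer pair is designated as primary in advance.

5. For the main result, we will subtract each pig's fall under the first pattern from its fall under the second. We will report the mean difference with its 95% confidence interval, mean ± t × SD/√n, where n is the number of pigs and t has n − 1 degrees of freedom.

6. We will check that baselines recovered between bouts and look for an effect of order.

The falls will be reported as desaturation of the sampled muscle, with the shorter pair's results shown alongside the primary ones.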